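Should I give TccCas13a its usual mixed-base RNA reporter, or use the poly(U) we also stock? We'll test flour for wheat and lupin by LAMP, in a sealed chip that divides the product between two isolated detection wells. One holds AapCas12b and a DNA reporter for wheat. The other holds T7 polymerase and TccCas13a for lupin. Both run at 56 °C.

Moving LAMP product usually raises fears of carryover, but your chip stays sealed.

With two nucleases giving two answers, I would ask whether either can get at the wrong probe, because indiscriminate cutting turns one true positive into two. Activated AapCas12b can digest mixed-base RNA but spares poly(U), so in a common well wheat could masquerade as lupin. Labs differ on this, and you would check a common-well design with wheat target alone.

The enzyme has to touch the reporter, however, and yours are in isolated wells. Poly(U) would protect you from nothing, and TccCas13a cuts it less readily. Use the mixed-base reporter it prefers, and read the two wells independently with your ordinary controls.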